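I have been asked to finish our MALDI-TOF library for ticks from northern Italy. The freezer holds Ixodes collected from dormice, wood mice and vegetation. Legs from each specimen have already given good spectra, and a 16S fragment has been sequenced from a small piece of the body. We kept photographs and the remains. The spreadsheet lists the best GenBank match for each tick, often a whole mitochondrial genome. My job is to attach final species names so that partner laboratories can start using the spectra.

Any wrong name I attach will be repeated whenever someone matches that spectrum, so I cannot simply copy the spreadsheet. The mitogenome JN248424.2 carries the name I. ricinus, yet its 16S region matches I. acuminatus. Trusting it could turn a rodent tick into the main Lyme vector in our reports, and demanding 100% identity would not help.

1. I will list the species plausible for these hosts and this region, with synonyms, and mark which lack 16S or COI references. Those gaps are where a bad hit would go unchallenged.

2. I will gather several independent sequences per species, favouring morphologically identified vouchers, and sequence our own where necessary.

3. I will align only the amplified region of references and queries, mitogenomes included, and build a bootstrapped maximum-likelihood tree for each marker. This deserves most of my time, because it shows whether each reference sits with its supposed species.

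4. I will withhold records that group elsewhere or lie far outside their species. For verified records, I will calculate distance as differing sites divided by compared sites and place cutoffs in the gap between within-species and between-species values.

5. I will compare every tick with the other records sharing its top hit's name. One perfect match among otherwise distant records makes that match suspect, and my tick might not even be in the same species complex.

6. I will confirm with morphology and COI, whose references are largely different records. If host or anatomy conflicts with a hit, I will investigate both the reference and contamination. Suspected hybrids will need nuclear markers.

Only specimens with agreeing evidence will enter the library. The others will remain stored under provisional names. I do not know how common faulty references are, and an outlier may be a real lineage, so exclusions stay open to review. My last task will be to test the database with known ticks that I left out.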